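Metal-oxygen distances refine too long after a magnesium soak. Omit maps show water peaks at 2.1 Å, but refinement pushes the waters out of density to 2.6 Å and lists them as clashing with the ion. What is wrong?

The refinement program is almost certainly missing the magnesium-water bond restraints, so it treats the pairs as nonbonded contacts and pushes them apart. Your omit peaks at 2.1 Å are just right for magnesium.

Move the waters back into the peaks and restrain each Mg-O distance to about 2.08 Å with a sigma of 0.05 Å, including any protein or substrate oxygen ligands. In Phenix, generate an edits file with phenix.metal_coordination and check that it includes the waters. In Refmac, supply LINK records.

After refinement, confirm in the geometry output that the bonds were used. If the waters still drift, check that the ion's element is MG and that it and its waters have compatible alternate location labels.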